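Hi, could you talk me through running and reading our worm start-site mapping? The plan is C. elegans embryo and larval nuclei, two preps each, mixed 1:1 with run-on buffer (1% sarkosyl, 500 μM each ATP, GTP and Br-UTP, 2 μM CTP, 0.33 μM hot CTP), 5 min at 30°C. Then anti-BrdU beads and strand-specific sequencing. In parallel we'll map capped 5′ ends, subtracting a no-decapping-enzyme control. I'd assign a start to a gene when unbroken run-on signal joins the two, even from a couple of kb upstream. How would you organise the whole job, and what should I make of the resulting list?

Following the RNA from its source, most worm messages lose their original 5′ end through trans-splicing, so annotated starts often mark splice acceptors. True starts well upstream are therefore expected. Isolating nuclei washes away nucleotides, sarkosyl blocks new initiation, and engaged polymerases add Br-U. The beads then leave most mature RNA behind, while cap mapping recovers original ends not yet spliced off. Rapidly processed ends will be underrepresented.

Could polymerases overrun in vitro and bridge separate transcripts? After mixing, total CTP is only about 1.2 μM, which limits five minutes of extension to roughly 100 nucleotides. Bridging two kilobases would take around twenty times that, so this matters only for very short gaps.

Natural overlap is more plausible, because polymerase continues beyond poly(A) sites and worm genes are close together. However, requiring a cap peak excludes readthrough alone, and a neighbour's promoter is usually recognisable from the intervening gene. Flag those cases and treat operons as shared units.

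I would prepare nuclei cold, time the run-ons tightly and split each labelled RNA prep. Fragment one portion, enrich on beads and make the stranded library, tracking recovery with the radiolabel. Leave the cap portion unfragmented, enrich it, remove or dephosphorylate uncapped ends, then split it with and without decapping enzyme before adapter ligation. Set aside spliced-leader reads, and scale the control using spike-ins, since equal-depth scaling exaggerates its background. Call enzyme-dependent peaks present in both preps of a stage, then link them through continuous same-strand signal, marking unmappable gaps.

You can read the resulting list as a sound map of transcription starts active in those stages, including those a couple of kilobases upstream. Report each start's strength and distance to the trans-splice site, which gives the inferred outron length. Expect several starts for some genes, and missing ones for weakly expressed or downstream operon genes.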